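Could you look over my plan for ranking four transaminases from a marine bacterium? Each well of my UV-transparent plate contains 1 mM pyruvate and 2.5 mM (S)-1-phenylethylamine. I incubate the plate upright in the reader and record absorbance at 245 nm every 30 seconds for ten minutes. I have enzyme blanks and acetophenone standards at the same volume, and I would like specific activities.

Upright incubation causes trouble when the donor is 2-(4-nitrophenyl)ethan-1-amine, whose red precipitate makes wells opaque. That solid needs collecting on clear adhesive film by inverted shaking, then reading through the same film. Your donor gives acetophenone, which stays dissolved at these concentrations, so there is nothing to collect.

Go ahead as planned. Fit the early linear part of each trace and subtract the blank rate. Divide by your calibration slope to obtain mM per minute, multiply by the volume in milliliters, and divide by milligrams of enzyme to obtain units per milligram.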